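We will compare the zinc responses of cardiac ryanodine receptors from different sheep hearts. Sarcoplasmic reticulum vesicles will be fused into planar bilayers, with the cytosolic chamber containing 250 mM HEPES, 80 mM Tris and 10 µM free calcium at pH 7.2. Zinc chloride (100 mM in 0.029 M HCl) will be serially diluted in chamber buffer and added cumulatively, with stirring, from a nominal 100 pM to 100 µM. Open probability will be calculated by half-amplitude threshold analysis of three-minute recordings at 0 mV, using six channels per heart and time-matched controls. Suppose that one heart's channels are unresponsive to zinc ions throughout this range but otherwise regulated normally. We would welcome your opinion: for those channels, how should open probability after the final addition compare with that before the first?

Open probability should be essentially the same after the final addition as before the first, within the normal fluctuation of single-channel recordings.

For channels that ignore zinc, a change would require something else in the additions to alter gating. The acid in the stock is the natural candidate, since cardiac ryanodine receptors are inhibited as cytosolic pH falls. However, reaching 100 µM zinc from 100 mM is a thousandfold dilution overall, which delivers only about 29 µM HCl. The chamber contains 250 mM HEPES near its useful buffering range, so the pH should move by roughly a thousandth of a unit or less. That is far too little to affect gating.

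The accompanying chloride amounts to only about 0.2 mM, which is also negligible. Because the dilutions are made in chamber buffer, the additions leave free calcium at about 10 µM, and the stated solution contains no calcium chelator from which zinc could displace more. The channels therefore experience the same activating conditions throughout.

Individual channels can wander between periods of higher and lower activity, so the three-minute values will not match exactly. Compare each channel with its own baseline, then compare those changes with the time-matched controls. Across the six channels from this heart, the final-to-initial ratio should be close to 1, with a flat concentration-response curve showing the same calcium-supported activity at every step.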